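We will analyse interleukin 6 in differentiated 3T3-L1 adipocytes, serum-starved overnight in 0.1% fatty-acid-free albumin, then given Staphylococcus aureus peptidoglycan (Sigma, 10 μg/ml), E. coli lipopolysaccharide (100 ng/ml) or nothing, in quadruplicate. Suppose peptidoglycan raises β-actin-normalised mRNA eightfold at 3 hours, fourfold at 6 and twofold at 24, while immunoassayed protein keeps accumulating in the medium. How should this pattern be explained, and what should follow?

Your two measurements run on different clocks. IL-6 mRNA typically has a half-life of roughly half an hour to a couple of hours, so it reflects recent transcription. Secreted protein lasts much longer in medium and records cumulative output. If secretion roughly follows message, treated cells are still producing at twice the control rate at 24 hours. Integrating your time course gives very roughly three to four times the control total, with accumulation slowing later.

Could the decline mean that something has run out? Peptidoglycan at 10 μg/ml supplies roughly 10 to 20 pg per cell in a typical well, equivalent to hundreds of bacterial walls or more, and adipocytes are unlikely to clear that within six hours. Feedback through IκBα, A20 and mRNA destabilisation operates on just this timescale. Drift in β-actin is also a poor explanation, since it would need to rise fourfold relative to time-matched controls to account for the whole decline.

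The identity of the stimulus is less certain. Commercial peptidoglycan can carry lipoproteins, lipoteichoic acid and endotoxin. Endotoxin at 0.01% by mass would supply 1 ng/ml, although serum-free medium blunts responses to such traces. Lipoproteins acting through TLR2 are the more plausible contributor. That affects which ligand and receptor you credit, but leaves the kinetic explanation intact.

I would read the pattern as an early, transient induction of IL-6 by the peptidoglycan preparation, damped by feedback, with stable protein accumulating in the medium. No separate translational or secretory mechanism is needed. Next, add a one-hour point, since the peak may precede three hours, and calculate secretion per hour over successive intervals against time-matched untreated wells. That rate should fall behind the declining mRNA with a short lag. Then test TLR2 blockade or knockdown, with lipopolysaccharide as the comparator, and use highly purified peptidoglycan before attributing the response to the polymer itself.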